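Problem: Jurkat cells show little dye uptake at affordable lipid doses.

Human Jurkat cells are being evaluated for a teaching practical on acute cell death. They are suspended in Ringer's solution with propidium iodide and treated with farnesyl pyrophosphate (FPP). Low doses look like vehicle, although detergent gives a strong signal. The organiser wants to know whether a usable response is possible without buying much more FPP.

Likely cause: Ringer's solution contains calcium, so FPP may precipitate on entering the well, even from a calcium-free stock. Simply omitting calcium will also fail, because this form of death requires it. Magnesium is no substitute.

Remedy: Change when the calcium arrives. Wash the cells twice with calcium-free PBS, suspend them in 0.9% NaCl with 2.5 µg/mL dye, and measure the baseline. Mix in FPP and leave for 10 minutes. Now add CaCl₂ to 2 mM, mix, and record for 60 minutes. Use the same interval for every well.

What to expect: The threshold in P815 cells is roughly three to six times lower this way, but Jurkat cells need their own titration and may respond differently. Begin with 6, 9, 12, 18 and 30 µg/mL.

Confirmation: Neither FPP nor calcium should raise fluorescence by itself. Precipitation remains a probable explanation rather than an established one, so examine wells microscopically and run both addition orders in saline before writing the class handout.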